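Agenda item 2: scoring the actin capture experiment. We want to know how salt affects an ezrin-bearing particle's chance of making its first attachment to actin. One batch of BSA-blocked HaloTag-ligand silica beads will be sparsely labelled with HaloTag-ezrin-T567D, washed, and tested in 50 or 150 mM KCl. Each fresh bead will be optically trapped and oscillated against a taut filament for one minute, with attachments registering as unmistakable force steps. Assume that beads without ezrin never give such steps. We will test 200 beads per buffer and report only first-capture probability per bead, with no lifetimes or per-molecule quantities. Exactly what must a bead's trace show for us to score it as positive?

The scoring rule depends on whether anything other than ezrin binding could produce a step. Silica, BSA and unreacted HaloTag ligand all offer surfaces that might stick to actin in a salt-dependent way, but your premise that ezrin-free beads never give steps disposes of them. The tag and the T567D substitution define the particle being tested and are the same in both buffers.

Sparse labelling means that some beads will carry no accessible ezrin and others several molecules. It is tempting to demand a single clean rupture as evidence of one molecule, and that would matter for lifetimes or per-molecule rates. Your unit is the bead, however, and a bead held by two ezrins has still been captured. Rejecting multiple steps would discard real positives, possibly more often in the buffer that favours binding. Empty beads lower both probabilities, but one batch gives both groups the same expected share of them, and the covalent linkage will not release ezrin at these salt concentrations.

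Oscillation provides repeated encounters, but it also loads each bond and may alter the protein after attachment. Requiring a second event or a long dwell would therefore mix rebinding or bond survival into your measure. Anything that happens after the first step is irrelevant to it, and fresh beads given the same minute have equal opportunity. Contacts too fleeting to bear force go unseen, which simply defines what attachment means in this assay.

Score a bead as positive if its trace shows at least one unmistakable force step during the minute, regardless of how many follow, how long the attachment lasts or how it ruptures. Count each bead once and report positives out of all 200 tested in each buffer. I am confident that this is sufficient for the quantity you want.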